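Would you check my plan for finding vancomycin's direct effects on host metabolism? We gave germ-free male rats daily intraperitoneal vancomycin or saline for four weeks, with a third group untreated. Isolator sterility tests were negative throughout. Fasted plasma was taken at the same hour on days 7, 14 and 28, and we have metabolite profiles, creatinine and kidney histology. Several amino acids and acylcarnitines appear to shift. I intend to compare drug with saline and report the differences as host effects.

The usual approach reads injected drug versus vehicle as the host response, and its weakness is that injection doesn't reliably spare gut bacteria. In conventionally colonized rats, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid much as oral dosing does. Your rats, however, were germ-free and stayed that way. Any drug reaching their intestines had no bacteria to disturb, so your interpretation is sound and you can go ahead.

1. Run your normal analytical quality checks and remove compounds that aren't reliably detected. Bacterially produced secondary bile acids should be essentially absent, and hippuric acid should already be low, so avoid calculating ratios from background noise.
2. Express each remaining measurement as log10(value / median of untreated rats on that day).
3. Fit treatment and day as fixed effects, with animal as a random effect for the repeated bleeds. Inspect the residuals, and add a treatment-by-day interaction if you want to test whether the response develops over time.
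4. Contrast vancomycin with saline, which accounts for handling and injection. Raise 10 to the power of each contrast to obtain a fold change, give its confidence interval, and control the false discovery rate across metabolites.
5. Compare the responsive metabolites with creatinine and histology. Vancomycin can injure the kidneys, and altered renal handling can move both amino acids and acylcarnitines. Those would still be host effects, but you should say when they may be secondary to injury.

You don't need fecal drug assays or an oral comparison group to exclude a bacterial explanation, because your sterility records already do that. Report the differences as host responses to repeated vancomycin in germ-free male rats. Keep that description of the animals in your conclusion, since their physiology differs from that of colonized rats and the effect sizes may not carry over.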